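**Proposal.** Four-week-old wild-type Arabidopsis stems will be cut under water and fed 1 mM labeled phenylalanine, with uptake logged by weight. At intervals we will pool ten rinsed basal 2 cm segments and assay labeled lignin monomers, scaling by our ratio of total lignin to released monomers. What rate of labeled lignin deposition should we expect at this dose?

**Review.** Seeing uptake logged, I checked whether an overall loss was being assigned to a single fate. That exaggerates the chosen fate, as when all the fading of Prussian Blue in buffer is called breakdown although some is a reversible response to pH. In stems fed a lower dose, 0.3 mM, such accounting inflates the upper free pool, which lies 20–30 times below the basal one, probably because the base consumes the incoming precursor.

That error requires a quantity inferred from the total, or tissue assumed to share the base's supply. Here the product itself is measured, in the basal 2 cm, where label is plentiful. Expect something near 10 nmol/g fresh weight per minute. Proceed as written, taking the rate from the slope of labeled lignin against time.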